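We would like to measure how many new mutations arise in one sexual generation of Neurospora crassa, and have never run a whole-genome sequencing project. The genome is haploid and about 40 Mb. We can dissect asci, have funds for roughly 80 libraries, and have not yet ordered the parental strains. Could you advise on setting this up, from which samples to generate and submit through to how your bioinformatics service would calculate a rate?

We would sequence both parents and all four meiotic products from 19 asci. With duplicate libraries of each parent, that makes 80. Tetrads let you distinguish inherited variants, which segregate 2:2, and check the origin of new ones.

Order the Oak Ridge wild types FGSC 2489 (mat A) and FGSC 4200 (mat a) from the Fungal Genetics Stock Center, since they closely match the reference. A divergent partner is better only if you also want to map recombination or assign mutations to each parent. Avoid the usual one, Mauriceville (FGSC 2225), which is largely deficient in repeat-induced point mutation (RIP). RIP precedes nuclear fusion and a proficient partner does not rescue this strain, so your rate would be roughly halved. With another wild partner, check its rid gene, which RIP requires, and confirm RIP in each parent's genome in the pilot before averaging their rates.

Purify and freeze each parent, and extract DNA from the cultures used for crossing. Set up three or four crosses on synthetic crossing medium at 25°C. Take each ascus from a different perithecium, because neighbours can share mutations, and record cross age, because RIP increases in later spores.

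Ripen spores for a week, heat shock at 60°C for 30 minutes, and grow all eight, noting any incomplete asci. Submit one per sister pair and keep the others for validation. Extract from overnight mycelium, treat with RNase, and supply about 1 µg measured by Qubit. Request PCR-free, 150 bp paired-end libraries at 40-fold coverage, or about 1.6 Gb each. Send the parents and two asci first as a pilot.

We would align to the unmasked reference and call all samples jointly as haploids, requiring at least 10 reads, 90% allele support and absence from both parents. New variants shared by two products must be retained, since RIP occurs before meiosis. Confirm a few dozen by Sanger sequencing.

The rate is the total of mutations carried by the progeny divided by their summed callable bases, giving mutations per base per generation. We would also report mutations per genome, with confidence intervals from resampling whole asci. Repeats and single-copy DNA need separate rates, as RIP will probably dominate the total. Short reads miss some repeats, so add long reads for a few isolates if that rate is your main interest.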